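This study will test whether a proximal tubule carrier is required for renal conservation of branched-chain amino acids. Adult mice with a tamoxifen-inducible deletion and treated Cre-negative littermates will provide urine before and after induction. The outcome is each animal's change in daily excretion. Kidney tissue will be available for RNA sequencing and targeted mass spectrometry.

The primary comparison between genotypes will use week five, after booster induction and seven days of high-protein feeding, because reserve capacity may conceal losses. Parallel groups, induced at the same age, will receive an isocaloric normal diet.

Carrier protein can survive its transcript by weeks, especially in cortex, so RNA counts will not establish depletion. We will quantify normalized carrier peptides separately in cortical and medullary membranes, targeting about 0.9 in cortex for 1 − (knockout/control). Because this timing is unverified with tamoxifen, pilot tissue from weeks two, four and five will settle it.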